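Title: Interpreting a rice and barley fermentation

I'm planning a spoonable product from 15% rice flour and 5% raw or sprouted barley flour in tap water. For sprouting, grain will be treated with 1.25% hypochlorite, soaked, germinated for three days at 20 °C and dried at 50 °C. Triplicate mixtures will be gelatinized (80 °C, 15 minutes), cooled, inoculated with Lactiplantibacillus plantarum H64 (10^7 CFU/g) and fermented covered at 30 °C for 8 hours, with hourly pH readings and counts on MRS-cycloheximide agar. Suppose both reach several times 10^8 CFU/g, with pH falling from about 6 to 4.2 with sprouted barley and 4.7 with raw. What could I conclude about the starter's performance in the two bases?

My first question is whether both bases contain only the starter, since germination can multiply barley's own lactic acid bacteria and MRS would count them. But 80 °C for 15 minutes should kill nearly all of those, along with any from the water. Even if handling added 10³ CFU/g, eight generous doublings would give roughly 3 × 10⁵, about a thousandth of the final count. Surviving spores would likewise start far behind the inoculum, so I can credit the starter.

Next I wonder whether pH means the same thing in both bases. Weaker buffering could give a lower pH for equal acid, but the mixtures share most of their solids and start at similar pH. Sprouting releases amino acids and peptides, which should, if anything, increase buffering. Its extra sugars and amylase are part of the treatment itself.

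I'd conclude that H64 grows well in both, by roughly one and a half logs, and acidifies the sprouted base further in eight hours, probably because more sugar and nutrients are available. The counts show no clear growth advantage. Sprouted barley is the better base for rapid acidification, and titratable acidity or lactate would quantify the extra acid.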